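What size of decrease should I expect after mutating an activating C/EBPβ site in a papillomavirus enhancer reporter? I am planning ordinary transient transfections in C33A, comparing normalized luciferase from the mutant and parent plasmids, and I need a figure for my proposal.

Expect little or none in C33A. For HPV18 and HPV33, a mutation that costs roughly three quarters of the activity in HeLa can leave C33A readings unchanged, possibly because these cells are short of the SWI/SNF ATPases BRM and BRG1.

Before quoting a figure, establish that your host activates through the site. Pilot both plasmids there and in HeLa, alongside a known activating-site mutant, and plan around a host that responds. Stimulation by overexpressed C/EBPβ is insufficient, as it may be indirect. Reports are mixed, so verify the pattern yourself.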